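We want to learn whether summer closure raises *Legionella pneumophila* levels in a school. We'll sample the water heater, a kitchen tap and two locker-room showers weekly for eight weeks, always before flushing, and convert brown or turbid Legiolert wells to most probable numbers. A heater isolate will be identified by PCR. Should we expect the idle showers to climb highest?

They may, since stagnation often favors *Legionella*. Notice, though, that you will establish identity in one place and trust an indirect sign everywhere else. A sign that is exclusive in one community can be shared in another. Immunologists meet this when they take the T-cell marker CD4 from mice to rats, where many splenic B cells also carry it and get counted as T cells.

Each of your fixtures has its own community, and some other bacteria turn Legiolert wells positive. A shower could climb because one of them is thriving, and you would overstate the effect of closure on *L. pneumophila*.

Such false positives can saturate one outlet on repeated visits even when the heater's positives are genuine. Extend your PCR to randomly selected positive wells, large and small, from every tray, sampling under BSL-2 containment before disposal. Where all confirm, report the concentration with the number tested. Where some don't, test the remaining positives and recalculate, or call the tray unquantifiable. Take a liter at each fixture to allow plating and direct qPCR too, and build your summer trends from confirmed results.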